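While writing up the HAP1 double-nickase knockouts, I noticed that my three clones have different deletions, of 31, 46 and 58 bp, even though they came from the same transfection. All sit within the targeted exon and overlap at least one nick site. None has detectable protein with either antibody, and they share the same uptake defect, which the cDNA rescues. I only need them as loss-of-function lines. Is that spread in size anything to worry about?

No, that spread is what you'd expect. Paired nicks make a staggered break whose overhangs are processed differently in each cell, so one transfection commonly gives assorted deletions of a few tens of bases.

None of your three deletions is a multiple of three, so all shift the frame, and the absent protein, shared phenotype and cDNA rescue make a convincing case for loss of function. The different alleles also help you, because they show that the clones arose from independent editing events.

Go ahead and describe them as three independent knockout lines, giving each deletion's coordinates and predicted premature stop alongside the protein and rescue data.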